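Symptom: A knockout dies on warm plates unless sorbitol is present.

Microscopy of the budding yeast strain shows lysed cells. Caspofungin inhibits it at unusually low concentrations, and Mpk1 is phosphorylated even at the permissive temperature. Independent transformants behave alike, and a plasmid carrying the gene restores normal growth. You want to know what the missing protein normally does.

Diagnosis: Although this pattern is commonly blamed on poor wall synthesis, glycerol buildup can reproduce it by pressurizing a wall that the cell has already strengthened. Plasmid rescue occurs in either case.

Remedy: Construct a version of the knockout lacking both GPD1 and GPD2, as removing just one can miss suppression. Score heat lysis, caspofungin sensitivity and Mpk1 phosphorylation again.

Meanwhile, determine the original knockout's intracellular glycerol without applying stress. Normalize to culture density, and use wild type and fps1Δ as normal and high references.

Finally, treat washed log-phase cells with 150 µg/ml Zymolyase 20T in water, starting near an A600 of 0.7. Compare the proportional fall in absorbance over time with wild type, keeping untreated suspensions to control for osmotic shock.

Interpretation: Pursue glycerol regulation when suppression coincides with elevated glycerol and delayed digestion. Pursue wall synthesis when suppression fails, glycerol is unchanged and digestion is accelerated. Never rely on digestion alone, since wall mutants sometimes remodel and resist the enzyme. The frequency of the glycerol explanation is unknown, so describe unresolved strains simply as having constitutive wall stress.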